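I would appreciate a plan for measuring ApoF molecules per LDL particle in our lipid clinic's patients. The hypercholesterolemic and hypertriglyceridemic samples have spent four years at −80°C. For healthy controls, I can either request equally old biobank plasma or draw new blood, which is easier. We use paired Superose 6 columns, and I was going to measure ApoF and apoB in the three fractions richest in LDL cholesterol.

Those three fractions would make your patients look depleted beside fresh controls. Years of freezing move most of LDL's ApoF into a separate peak of roughly 96 kDa, which you must count back in.

1. Request the equally old controls. Use a new draw only to verify that the extra peak is missing from fresh plasma.
2. Record lipids, filter at 0.45 µm, inject 250–500 µL, and collect 1 mL fractions.
3. Measure ApoF from before LDL until after albumin, assigning sizes with standards and separating peaks at the valleys.
4. Integrate concentration times volume, and **add the 96 kDa amount to the LDL amount**. Keep the 470 kDa HDL-associated pool out, since it appears to survive storage intact.
5. Convert to moles and divide by moles of apoB across the complete LDL peak. Using apoB from only three fractions would overstate the ratio.

Hypertriglyceridemic samples may show none even after summing. Present these as reconstructed group estimates, because the small evidence base does not establish accuracy for each patient.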